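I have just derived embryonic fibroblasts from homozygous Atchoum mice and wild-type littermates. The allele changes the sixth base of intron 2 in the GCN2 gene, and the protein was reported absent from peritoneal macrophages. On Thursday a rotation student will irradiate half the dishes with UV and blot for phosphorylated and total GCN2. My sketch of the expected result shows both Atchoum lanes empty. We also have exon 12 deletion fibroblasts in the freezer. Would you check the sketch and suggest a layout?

Draw a total GCN2 band in both Atchoum lanes, possibly weaker than wild type, and thaw the exon 12 deletion cells as your negative control. Atchoum fibroblasts make detectable GCN2 whether or not they receive UV. The mutation leaves the coding exons and the first two intronic bases intact, which allows some usable message to form. Copying the macrophage blank into your sketch could lead the student to blame the antibody or the genotyping for a real band.

1. Look up where your antibodies bind and which splice products would keep those sites. Each codon skipped in frame removes roughly 0.11 kDa, so slightly shortened GCN2 could run with the normal 190 kDa protein.

2. Plate wild-type, Atchoum and deletion fibroblasts. Leave one dish of each untreated, and give another 50 mJ/cm² of UV followed by 30 minutes of recovery.

3. Lyse straight into denaturing buffer and load all six samples side by side.

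4. Prepare two such membranes, one for phosphorylated GCN2 and one for total GCN2. An empty phosphorylation lane alone cannot show that the protein is gone. Avoid quenching with peroxide and reprobing, because the retained first antibody can dim the total band in irradiated samples.

5. Read the deletion lanes first. They should be empty with both antibodies. If so, a matching band in wild type and Atchoum is GCN2. A band across all genotypes is probably cross-reactive.

6. Normalize total GCN2 to loading, and divide Atchoum by wild type to estimate how much is left. If protein persists, use the deletion for later work requiring none.

The evidence for this allele is unquantified, so you will need your own ratio. It is unsettled whether the protein is full-length or functional, and whether cell type or assay sensitivity explains the macrophage report. Mutant macrophages do have a phenotype, so do not treat Atchoum as wild type either.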